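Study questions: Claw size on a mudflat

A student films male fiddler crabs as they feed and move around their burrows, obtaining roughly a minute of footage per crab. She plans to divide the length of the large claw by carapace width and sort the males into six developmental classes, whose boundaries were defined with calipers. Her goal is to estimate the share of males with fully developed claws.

Most people would begin by measuring one crisp, apparently broadside frame per crab.

Question 1: Why might that underestimate the share?

Answer: The claw can angle toward the lens while the body faces it squarely, and a lone image hides this well. Apparent length equals true length times cos θ, where θ is the tilt out of the image plane. At 25 degrees, a true ratio of 1.50 reads as 1.36. Tilt in either direction shortens the claw, pushing males into lower classes.

Question 2: What should she do instead?

Answer: She should step through every clip, watching the claw turn, and measure where it is most nearly perpendicular to the viewing direction, with the carapace also square. The size of the error in her crabs is unknown, so she should score a subset both ways and count the moves up and down.

Question 3: What if only one image per crab survives?

Answer: She should use two or three wide classes, leaving fewer boundaries to cross, and explain that fully developed males are probably undercounted.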